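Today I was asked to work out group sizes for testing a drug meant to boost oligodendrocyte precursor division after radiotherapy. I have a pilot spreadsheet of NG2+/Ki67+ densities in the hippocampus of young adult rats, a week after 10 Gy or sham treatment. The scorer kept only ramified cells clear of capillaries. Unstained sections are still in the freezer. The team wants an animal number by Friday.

My calculation needs the mean and variance for precursors, and this spreadsheet may mix in microglia. At this dose and time, I should expect roughly eight times as many dividing microglia, and they can be NG2+ and ramified without any lesion. I could end up sizing the experiment around the wrong cells.

I will stain the frozen sections from both groups for Iba1, NG2 and Ki67, then recount confocally, keeping only nonvascular NG2+/Ki67+ cells that lack Iba1. Those densities will go into the power calculation. Until then, any animal number is provisional.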